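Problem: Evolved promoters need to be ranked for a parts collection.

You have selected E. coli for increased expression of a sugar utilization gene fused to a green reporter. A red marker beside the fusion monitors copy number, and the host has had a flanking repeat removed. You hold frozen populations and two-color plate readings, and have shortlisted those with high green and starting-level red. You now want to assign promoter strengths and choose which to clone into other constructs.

Solution: Rank by expression per measured copy of the selected gene. Ranking by green, or by green over red, may put an unaltered promoter at the top, and its apparent strength will vanish on subcloning.

This happens because a host lacking the repeat still makes duplications by other routes, sometimes often enough to outcompete promoter mutations. The red gene contributes nothing to growth, so an endpoint can fall between it and the fusion at no disadvantage. High red is therefore a useful sign of amplification, while starting-level red is no guarantee of one copy. Even if these events are uncommon overall, your shortlist enriches for them.

1. Recover a bright colony and an ancestral-looking colony from each shortlisted stock. Avoid prolonged unselected culture, which lets copies disappear before you count them.
2. Assay the sugar gene and a faraway single-copy locus by qPCR, using primers with efficiencies near 100%. Compute ΔΔCt = (target Ct − reference Ct) for the clone − (target Ct − reference Ct) for the ancestor. Dosage is 2^(−ΔΔCt). Judge it against the scatter among ancestral replicates.
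3. Read the promoter sequence of every assayed clone.
4. Measure green fluorescence in short nonselective cultures to avoid distortion from unequal growth. Correct for background, calculate the fold rise over the ancestor, and divide by dosage. Drop amplified clones with ancestral promoters and scores near one. Keep those scoring clearly higher, since amplification and mutation can coexist.
5. Set aside single-copy clones whose promoters are unchanged. They remain unexplained until you examine upstream DNA and possible trans-acting changes.
6. Introduce each candidate promoter mutation into the ancestor, and use that strain's expression as the catalog strength. Sequence junctions to confirm any amplification boundaries you report.

The yield of real promoter variants depends on the starting sequence and the expression your selection demanded. Evidence across loci is lacking, so check a few clones before budgeting the collection.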